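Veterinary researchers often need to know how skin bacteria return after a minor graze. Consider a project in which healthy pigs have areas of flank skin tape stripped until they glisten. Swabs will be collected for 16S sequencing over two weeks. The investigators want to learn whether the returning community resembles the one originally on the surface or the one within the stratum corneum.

Choose the reference depth separately from the injury depth. A fresh wound may have lost its bacteria, leaving contaminants that make recovery look poor. On human upper buttock, about 10 strips give a usable deep baseline, whereas 15 leave bacterial DNA undetectable.

Findings are mixed even in people, so calibrate pigs by running 16S qPCR across increasing strip counts. Adopt the deepest level reliably above blanks. Sample each baseline depth on its own patch on one flank, and wound the other flank, preparing one patch for every follow-up.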